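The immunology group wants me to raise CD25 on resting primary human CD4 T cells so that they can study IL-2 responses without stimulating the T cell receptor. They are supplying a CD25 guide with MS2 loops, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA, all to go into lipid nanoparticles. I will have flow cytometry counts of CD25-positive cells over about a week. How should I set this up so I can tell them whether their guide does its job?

My instinct would be a third of each RNA and an untreated well for comparison. But excess MPH can activate the HIV reporter in J-Lat cells without a targeting guide. It isn't known whether that carries over to a host promoter in primary cells, and with only an untreated well I would credit any such rise to the guide.

Since this is a new mix, I'll use 0.8 parts dCas9-VP64 mRNA, 0.00625 parts MPH mRNA and 1 part guide by mass. That recipe already activates CD25 in resting CD4 cells, so I can skip an opening titration. A batch with 20 µg of guide takes 16 µg of dCas9-VP64 mRNA and 125 ng of MPH mRNA. I'll predilute the MPH stock to pipette it accurately.

The essential companion is a twin batch containing a scrambled MS2-loop guide. I'll split each donor's cells among targeting particles, scrambled particles and no treatment, dosing both batches at 800 ng per 100,000 cells.

I'll stain on days three and six. With a working guide, I should expect a modest but clear lead over scrambled on day three and roughly a quarter of cells positive by day six, so a small early signal is no reason to add MPH. The number that counts is the gap between targeting and scrambled within each donor.

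If scrambled particles themselves raise CD25, I'll start by reducing MPH, which a smaller dose of the same batch cannot do relative to guide. I'd put the three RNAs in separate particles, step down MPH alone, and test both guides at each level. Then I'd package them together at a ratio that preserves targeted expression with little background, and titrate the overall dose. Stubborn background would send me to the RNA dose, the particles and the scrambled sequence.

If scrambled stays near untreated and their guide clearly exceeds it, I'll hand over that formulation for the IL-2 work.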